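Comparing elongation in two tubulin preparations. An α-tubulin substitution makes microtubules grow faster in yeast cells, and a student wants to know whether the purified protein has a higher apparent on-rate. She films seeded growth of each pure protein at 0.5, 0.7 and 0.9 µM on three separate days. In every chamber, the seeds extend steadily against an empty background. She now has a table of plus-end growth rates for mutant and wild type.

Fit the data as they stand. For each protein and day, regress growth rate on concentration using v = kC − b. Compare the slopes k, which reflect apparent on-rates, and the rates at each concentration, taking uncertainty from the independent days.

Much lower concentrations, or failing that a blend with wild type, become necessary when a mutant assembles in solution and gives no usable growth in the normal range. Here, both pure proteins elongated cleanly throughout that range. Fast growth in cells is by itself no reason to redesign the experiment.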